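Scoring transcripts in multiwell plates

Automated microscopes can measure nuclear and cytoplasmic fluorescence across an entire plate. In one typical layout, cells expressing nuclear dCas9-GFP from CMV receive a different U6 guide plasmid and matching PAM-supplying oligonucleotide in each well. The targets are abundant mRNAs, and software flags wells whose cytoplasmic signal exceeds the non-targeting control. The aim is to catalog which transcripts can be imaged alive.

Calling unflagged transcripts inaccessible could discard perfectly good targets. One U6 cassette may load too little CMV-driven dCas9 to give any signal, leaving unused protein in nucleoli. Before screening, give every plasmid three to six full promoter-to-terminator guide cassettes and, where feasible, reduce dCas9 with an inducible promoter. Requirements vary and few cell types have been examined, so first try one, three and six copies against a single abundant target. Proceed when nucleoli dim and the background-corrected cytoplasmic-to-nuclear ratio clearly surpasses that of a non-targeting plasmid with equally many cassettes.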